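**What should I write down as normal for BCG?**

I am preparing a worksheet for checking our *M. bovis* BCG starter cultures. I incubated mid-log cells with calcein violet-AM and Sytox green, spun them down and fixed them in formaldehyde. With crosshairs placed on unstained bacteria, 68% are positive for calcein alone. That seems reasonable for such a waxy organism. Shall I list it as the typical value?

**Best answer:** Numbers like yours arise when healthy cells pick up faint Sytox background and cross a line set on unstained bacteria, or when ageing cultures turn double-positive. Dye loading and fixation cost very little. Redraw the Sytox boundary around the entire live cluster in your stained, untreated tube, checking that heat-killed cells fall outside it. Expect roughly 90–95% calcein-only and no more than about 5% Sytox-only. Those values come from *M. tuberculosis* H37Rv, so confirm them with fresh, well-dispersed BCG before putting a number on the worksheet.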